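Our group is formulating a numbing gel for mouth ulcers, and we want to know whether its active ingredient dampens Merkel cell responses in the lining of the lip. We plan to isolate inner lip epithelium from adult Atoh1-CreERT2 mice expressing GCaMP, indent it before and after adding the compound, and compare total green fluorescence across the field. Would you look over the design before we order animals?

Change how you choose the cells, because a drop in total fluorescence would not show an effect on Merkel cells. Elsewhere in the adult mouse mouth, this driver can mark mainly other epithelial cells. Such cells respond to pressure too, sometimes more strongly, and could account for your whole drug effect.

I would order VGLUT3-Cre with GCaMP6f, bearing in mind that it also marks some sensory neurons. That preference rests on limited evidence from palate and gum, so validate it in lip before dosing anything. Stain whole mounts for GFP and the Merkel marker keratin 8, then divide the number of cells carrying both by the number carrying GFP. Either driver is acceptable if nearly all its labeled cells carry both.

Next, follow individual cell bodies, roughly 9–12 µm in diameter, through compound or vehicle treatment. Measure (F − F0)/F0 against each cell's resting fluorescence, F0, and leave out irregular patches. Confirm viability with 75 mM KCl after washout. Budget for plenty of cells, since only a minority may respond to indentation.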